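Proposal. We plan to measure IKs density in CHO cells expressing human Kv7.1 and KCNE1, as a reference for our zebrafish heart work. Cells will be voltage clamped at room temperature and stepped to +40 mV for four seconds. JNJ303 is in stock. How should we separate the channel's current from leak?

Review. The obvious method is to subtract what remains under a blocker, which credits the target with everything the drug changes. That misleads when the drug also reaches another contributor to the signal. In zebrafish ventricles, 10 µM JNJ303 lengthens the action potential by about 16% while barely blocking the fish channel, so the effect is probably off-target.

Your channel is human, however, and over a thousand times more sensitive. CHO cells have little voltage-gated current of their own, and the clamp prevents voltage changes from recruiting anything else. Ordinary subtraction suits these conditions. Record a stable baseline, apply JNJ303 until block levels off, subtract the remaining current, and divide by cell capacitance.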